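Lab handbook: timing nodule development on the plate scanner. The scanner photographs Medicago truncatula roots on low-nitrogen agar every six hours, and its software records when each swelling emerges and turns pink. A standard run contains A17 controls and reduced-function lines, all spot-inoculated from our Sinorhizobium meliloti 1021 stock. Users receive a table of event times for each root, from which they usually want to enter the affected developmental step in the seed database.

Give half the plates of each genotype S. medicae WSM419 before entering any step in the database. Strain 1021 is a mediocre partner for A17 and can hold a weak mutant back early, even while controls run on schedule. Frequent imaging only times that particular pairing more precisely.

1. Match inoculum densities and randomize plate positions within one run, so that dose and lighting cannot mimic a strain effect.
2. Calculate the mutant's emergence lag behind A17 for each inoculum, then test the genotype-by-strain interaction. Treat roots without swellings as censored, because dropping them understates delays.
3. Keep scanning through pink coloration, since the better partner may uncover a maturation fault.
4. Stain companion roots carrying lacZ-marked bacteria around day 3, because the scanner misses abnormal infection threads.
5. Enter shared defects under the allele, with growth conditions, and flag the others as strain-dependent. Label single-strain runs with the inoculum and leave the general stage blank.

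Evidence for this effect is narrow, so let step 2 show whether it applies to your line.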